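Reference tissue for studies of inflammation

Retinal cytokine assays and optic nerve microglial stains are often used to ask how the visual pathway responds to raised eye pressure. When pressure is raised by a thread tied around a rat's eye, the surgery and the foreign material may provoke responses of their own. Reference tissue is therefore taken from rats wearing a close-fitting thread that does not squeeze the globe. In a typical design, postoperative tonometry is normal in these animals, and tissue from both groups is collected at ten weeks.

Reference tissue is useful only if its pressure history is known. A close-fitting thread can bring on sustained hypertension three to five weeks after an uneventful operation, including in full-grown eyes. The assay would then compare gradual with abrupt pressure injury. These can differ in their cytokine and microglial responses, so the contrast would not isolate the effect of pressure.

Prepare reference animals with enough slack that open space is visible beneath each exposed span of thread after the knot is secured. Replace any loop that settles onto the conjunctiva, however easily forceps pass under it. The necessary clearance has not been defined, so model it on photographs of pilot eyes that stayed normotensive for at least five weeks.

Record awake pressures in all animals weekly at a consistent hour. Admit tissue to the reference set by a criterion chosen in advance, for example at least 80% of readings under 20 mmHg, checked against colony baselines. Review individual trends, disclose rejected samples, and prepare extra animals, since some slack loops also fail.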